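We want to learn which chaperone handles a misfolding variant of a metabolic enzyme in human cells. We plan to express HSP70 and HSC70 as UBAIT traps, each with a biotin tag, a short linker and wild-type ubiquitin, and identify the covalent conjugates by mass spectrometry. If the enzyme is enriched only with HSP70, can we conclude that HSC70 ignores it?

You would be reading an absence from a detector that the cell can itself act upon. Identical tags need not give equal sensitivity, since one carrier may expose its tag to processing that the other escapes.

With wild-type ubiquitin, HSC70 can lose essentially all its hits while HSP70 performs normally. Chains on the tag's lysine 48 probably direct HSC70 and its conjugates to the proteasome. Your enzyme could thus appear exclusive to HSP70 even if HSC70 were its main chaperone, so the conclusion wouldn't follow.

Make both traps with K48R ubiquitin, each with a matching inactive control lacking the last two glycines. Before interpreting a missing enzyme, require the HSC70 trap to recover established partners such as HOP, HIP and HSP90. If it does, and the enzyme repeatedly appears only with HSP70, the K48R pair gives you grounds to propose a preference.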